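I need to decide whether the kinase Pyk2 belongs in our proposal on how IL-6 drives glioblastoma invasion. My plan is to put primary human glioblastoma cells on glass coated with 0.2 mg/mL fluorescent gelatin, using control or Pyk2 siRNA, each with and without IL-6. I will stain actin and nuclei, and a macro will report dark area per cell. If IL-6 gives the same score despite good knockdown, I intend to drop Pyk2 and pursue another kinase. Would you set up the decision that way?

An unchanged score would not yet justify dropping it. In some primary human glioblastoma lines, Pyk2 siRNA makes cells fold and tear this coating, with or without IL-6, and with IL-6 the damage can make the comparison uninterpretable. Your macro would count tears as digestion, possibly covering up the inhibition you seek.

First, view raw gelatin beside actin in all four groups. Look for sharp gaps next to bright, bunched material. If there are none, use your macro. If a cell-free coverslip is torn too, recoat.

Otherwise, outline tears and folds blind to treatment, and score several fields per group with and without them. Keep one threshold, and divide by the nuclei in the regions scored. Masking is unvalidated and may discard the most affected cells, so record torn area and the fraction excluded.

If the conclusions agree, use the ordinary score and mention the tears. If they differ, report both and repeat with the metalloprotease inhibitor GM6001. Provided it blocks control digestion, exclude persistent gaps as mechanical. Should the IL-6 knockdown group remain ambiguous, call it unquantifiable and do not drop Pyk2 on that evidence.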